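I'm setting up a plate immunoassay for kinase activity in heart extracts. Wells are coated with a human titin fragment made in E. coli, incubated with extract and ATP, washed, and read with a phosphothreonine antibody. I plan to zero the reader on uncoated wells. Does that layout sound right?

You also need coated wells without extract, all from one substrate batch. The fragment may have been phosphorylated inside E. coli, and uncoated blanks would let you count that as activity. This won't necessarily happen, so check untreated fragment by blot and mass spectrometry. Phosphatase may leave some behind, so measure the baseline even after stripping.

Within the linear range, divide phospho-signal by bound fragment, measured in parallel wells, then subtract the no-extract value. Trust only repeatable gains that require ATP and active extract and are absent from wells lacking fragment.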